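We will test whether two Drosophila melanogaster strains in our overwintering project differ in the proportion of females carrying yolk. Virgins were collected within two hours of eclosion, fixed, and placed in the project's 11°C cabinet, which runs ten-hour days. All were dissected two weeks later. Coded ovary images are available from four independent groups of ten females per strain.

Sampling time would complicate this comparison if the flies had been alive in the cabinet. Living young females under those conditions show a rise in yolk, a low point near three weeks and a spontaneous recovery, so strains must be followed across dates. Our specimens were fixed before storage. Their ovaries record development at collection, and a single comparison is appropriate.

A scorer unaware of strain will classify each female as having yolk if any egg chamber is at stage 8 or higher. Specimens too poorly preserved to stage will be excluded and counted separately. For each strain, we will report positive females divided by scorable females, together with the counts for each group.

Newly eclosed females should lack yolk, so we will use exact binomial intervals, which remain informative at zero. Any positive image will be rescored and its collection record checked. If positives are confirmed and are not clustered by group, we will compare strains with Fisher's exact test. Conclusions will concern ovarian development at emergence only.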